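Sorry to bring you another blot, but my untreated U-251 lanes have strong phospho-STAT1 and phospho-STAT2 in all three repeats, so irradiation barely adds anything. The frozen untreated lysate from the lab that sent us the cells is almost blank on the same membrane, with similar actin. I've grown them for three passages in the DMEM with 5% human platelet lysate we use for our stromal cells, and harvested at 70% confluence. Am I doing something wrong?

Your blotting looks fine, and my first suspect is the platelet lysate medium. It can itself switch on type I interferon signalling in glioblastoma cells, including phospho-STAT1 and phospho-STAT2, leaving irradiation little to add. The sender's blank lane points to a real difference in the cultures. U-251 are usually grown in 10% FBS, so ask what they used.

- Lines and lysate products may differ, so grow sister flasks in your medium and 10% FBS for two or three passages, then blot both at equal density. If your medium contains heparin, include FBS plus heparin. If the signal clears, switch to FBS and bank those cells. Signalling can persist at 2.5% lysate, so don't rely on halving it.
- Mycoplasma can also raise this baseline. Test now, and replace the culture if it's positive.
- Stress or drift in your stock is less likely after three subconfluent passages. If the signal persists in FBS, allow longer, as the fading time is uncertain. Otherwise, thaw a vial never grown in lysate straight into FBS, or request another.

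For a faster clue, give FBS-grown cells your unused complete medium for 30 minutes. Rapid phosphorylation points to something already in the bottle. Sample at 6 and 24 hours too, since the cells may be making their own interferon. Match the time since feeding across all harvests, as fresh lysate could give a pulse of signalling.

Once the baseline is quiet, repeat the irradiation with time-matched shams at 24, 48 and 72 hours, since the interferon response often takes days. Include IFN-beta (500 U/ml for 30 minutes) to show the cells can still respond, and blot total STAT1 and STAT2, which can stay elevated after phosphorylation fades.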